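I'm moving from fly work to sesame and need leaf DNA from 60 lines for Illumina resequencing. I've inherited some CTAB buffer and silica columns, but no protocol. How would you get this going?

I'd use CTAB and chloroform, then clean up on the columns, since sesame is rich in mucilage and phenolics.

Grind 50 mg of frozen young leaf. Add 800 µl CTAB buffer with 2% PVP and fresh 1% mercaptoethanol, and incubate for 30 minutes at 65°C. Extract twice with an equal volume of chloroform:isoamyl alcohol (24:1), working in a hood. Precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, dissolve in TE and treat with RNase A. Finish on the columns with their matching buffers, or use SPRI beads if those are missing.

Pilot six lines first, aiming for intact DNA, 260/280 near 1.8 and 500 ng by Qubit, or your facility's minimum. If pellets are gummy, halve the tissue and raise the buffer's NaCl to 2 M. If recovery stays poor, lysis at 25°C may dissolve less mucilage. That's unproven for this prep, so compare both temperatures on split powder first.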